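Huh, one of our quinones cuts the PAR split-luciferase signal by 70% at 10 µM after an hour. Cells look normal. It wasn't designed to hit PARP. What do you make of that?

I'd suspect an effect on the reporter before believing it inhibits PARP. Quinones are frequent assay offenders, and normal morphology at one hour says little about metabolism.

Assuming this is a firefly reporter, my first guess is direct luciferase inhibition, either by binding or by reaction with cysteines. Close behind is redox cycling, which generates peroxide and can lower ATP. Excess peroxide can dim these reporters even while PAR is elevated, possibly through oxidative interference with the luciferase. NQO1 substrates such as beta-lapachone actually hyperactivate PARP1 and drain NAD+ and ATP, so less light could even follow a burst of extra PAR. Mitochondrial interference could also lower ATP. Real PARP inhibition comes last, though it is possible.

The quickest check is a dose response, say 0.1 to 30 µM, in control cells alongside your reporter, reading from the moment of addition. Ideally use a matched reporter that cannot bind PAR (R163A for an RNF146 WWE sensor), or otherwise intact luciferase. If both fall together relative to their own vehicle wells, the effect isn't specific to PAR. An immediate drop suggests direct inhibition, while a rise followed by a collapse suggests PARP hyperactivation or accumulating peroxide. Measure ATP at one hour too, washing the compound off first and including an ATP spike control, because most ATP kits also use luciferase.

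If ATP is down, pretreat with 1 to 10 µM olaparib and measure it again. Rescue means your compound is activating PARP. Protection of ATP or the reporter signal by catalase at around 1,000 U/mL would implicate peroxide. If ATP is normal, test purified luciferase with the compound, remembering that the split enzyme can be more sensitive than the intact one.

The deciding experiment is an anti-PAR blot. Treat with the quinone alone for 10 and 60 minutes, and separately for an hour followed by a ten-minute peroxide challenge, with vehicle and olaparib controls. Put PARP and PARG inhibitors in the lysis buffer. If induced PAR falls while ATP and NAD+ hold up, it is worth a purified PARP1 assay, ideally without DTT, which drives quinone redox cycling. If PAR is unchanged or higher, flag the compound as interference and use an antibody readout for the rest of that series.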